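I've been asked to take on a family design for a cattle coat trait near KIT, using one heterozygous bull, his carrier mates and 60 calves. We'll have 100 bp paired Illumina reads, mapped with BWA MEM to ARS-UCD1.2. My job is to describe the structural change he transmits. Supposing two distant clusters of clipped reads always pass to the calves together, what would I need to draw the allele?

My temptation would be to connect them, but inheritance only tells me which allele supplies the reads. At this locus, reads from one segment absent from the reference can collect both at its real position and at an unchanged site hundreds of kilobases off. Those clusters would travel together through any pedigree, so more calves won't help.

I need continuous sequence through each site. The bull is a poor template because PCR would favour his shorter allele. These matings should give me both kinds of homozygous calf, so I'll use their high-molecular-weight DNA. I'll put primers in clean flanks, run long-range PCR, check sizes on a gel and get long reads from every product.

Then I'll polish any extra sequence with the short reads, place it by BLAST and build it into the reference, shifting the joins until clipping there stops. When I remap the family, I expect both clusters to largely vanish if that segment is their source. I'll request DNA from homozygous calves of each type and order primers for both sites.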